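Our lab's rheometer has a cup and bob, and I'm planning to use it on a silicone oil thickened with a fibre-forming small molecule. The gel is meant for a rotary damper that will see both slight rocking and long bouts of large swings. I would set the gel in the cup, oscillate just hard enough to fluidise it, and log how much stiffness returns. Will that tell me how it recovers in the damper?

It will leave the large swings untested. This kind of gel can flow at 100% strain and recover nearly everything, while extended oscillation at 700% leaves it with roughly a tenth of its measured G′ after resting. Fluidising it in a cup is no more proof of a severe test than fluidising it between plates.

Run an amplitude sweep at 1 Hz and choose a linear strain for readout. Prepare two fresh fillings for 100% and two for a strain matching the big swings, starting from 700% if you lack an estimate. Use one readout strain and one timetable throughout, such as four rounds of 10 minutes' shearing and 50 minutes' readout. After each round, divide G′ by that filling's value before any shearing and multiply by 100.

A much lower severe result may reflect slip at the bob. Watch the free surface, repeat with a roughened bob and cup or another gap, and count the loss as the gel's own only if it persists with that surface intact.

Give the damper designers both recoveries, each labelled with amplitude and times.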